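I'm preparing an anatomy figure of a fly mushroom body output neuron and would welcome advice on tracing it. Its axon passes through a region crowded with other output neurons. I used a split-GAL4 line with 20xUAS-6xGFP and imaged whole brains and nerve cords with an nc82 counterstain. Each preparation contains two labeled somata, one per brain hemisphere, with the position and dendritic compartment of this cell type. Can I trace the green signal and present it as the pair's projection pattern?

Yes, go ahead and trace it. Ownership of branches becomes a problem when other cell types are labeled too, as can happen when a broad driver is narrowed with GAL80 and a supposedly repressed group stays on. In that situation, you would have to account for the neighbors' arbors before assigning anything to your target. Your labeling does not depend on GAL80, and the only somata in each preparation are the pair you want. The surrounding output neurons are unlabeled and contribute no green fibers.

Start at each soma, follow the primary neurite into the dendrites and axon, and continue through the individual optical sections to every visible ending. Use nc82 to name the neuropils that the branches enter. If the left and right cells overlap, those fibers still belong in your figure, since you are describing the pair together.

Register the reconstructions to a standard brain, note which branches are consistent among animals, and show a representative tracing beside its confocal projection. You can attribute the whole labeled arbor to this cell type.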